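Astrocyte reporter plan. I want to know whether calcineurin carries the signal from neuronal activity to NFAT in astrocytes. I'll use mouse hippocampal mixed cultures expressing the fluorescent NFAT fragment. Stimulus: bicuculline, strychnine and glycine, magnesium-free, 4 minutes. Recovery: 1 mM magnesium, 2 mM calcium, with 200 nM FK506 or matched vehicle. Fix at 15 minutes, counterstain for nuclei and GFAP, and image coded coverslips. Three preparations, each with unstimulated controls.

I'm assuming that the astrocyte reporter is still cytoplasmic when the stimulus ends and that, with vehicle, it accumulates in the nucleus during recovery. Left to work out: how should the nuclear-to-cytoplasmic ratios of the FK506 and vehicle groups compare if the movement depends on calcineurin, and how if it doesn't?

Calcineurin dephosphorylates NFAT, exposing its nuclear localisation signal, while kinases reverse this and favour export. The nuclear-to-cytoplasmic ratio in GFAP-positive cells follows that balance.

Is adding FK506 only at recovery too late? To escape the block, much of the reporter would have to be dephosphorylated before the drug acts and stay that way until fixation. On my assumption, it is still cytoplasmic when the drug arrives. FK506 is cell-permeant, 200 nM is well above its usual inhibitory concentration, and it should act within roughly a few minutes. Sustained accumulation needs continuing calcineurin activity to oppose the kinases, so an early head start might leave a small residual rise but is unlikely to match vehicle. Adding it afterwards also means both groups receive the same neuronal stimulus.

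I will average the astrocyte ratios within each preparation and compare each group with its unstimulated control, giving three independent comparisons.

If the movement depends on calcineurin, the FK506 ratio should be clearly lower than the vehicle ratio and stay near the unstimulated value, with the reporter mostly cytoplasmic. If it does not require calcineurin during recovery, both ratios should rise above the unstimulated value by a similar amount, with nuclear reporter in both groups.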